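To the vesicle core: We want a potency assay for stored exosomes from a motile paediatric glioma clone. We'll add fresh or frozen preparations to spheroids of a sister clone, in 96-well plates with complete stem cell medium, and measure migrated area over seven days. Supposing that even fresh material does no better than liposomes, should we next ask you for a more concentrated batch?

Before ordering more, consider that your test material has a counterpart made inside every well. When a system meets its own need for something, an extra helping reveals little about that need. A shortened DNA-unwinding enzyme, for instance, can run without added ATP, probably on nucleotide carried through purification, and shows its dependence only after further dialysis.

Your spheroids come with their own exosomes, and the medium supplies strong growth factors. Together these may use up the available response, in which case you would reject good batches however much we concentrated them.

We suggest lowering the background, preferably in your very first assay. Find a dose of the secretion inhibitor GW4869, trying 10–20 µM, that reduces vesicle release per cell and preserves viability for seven days. Keep it present, and add liposomes or 10 µg/mL of fresh exosomal protein at plating and every 48 hours. Run the same pair in matched DMSO. If fresh exosomes restore some of the lost migration, use that rescue as the benchmark for your frozen stocks.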